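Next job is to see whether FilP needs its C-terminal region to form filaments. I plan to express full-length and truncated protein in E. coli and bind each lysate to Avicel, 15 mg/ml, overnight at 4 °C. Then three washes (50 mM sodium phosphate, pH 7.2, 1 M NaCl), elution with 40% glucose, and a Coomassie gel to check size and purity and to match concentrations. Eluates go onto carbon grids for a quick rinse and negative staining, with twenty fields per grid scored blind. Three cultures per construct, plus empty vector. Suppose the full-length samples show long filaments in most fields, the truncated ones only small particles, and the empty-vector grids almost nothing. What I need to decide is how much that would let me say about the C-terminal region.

Could 40% glucose, roughly 2 M, be breaking up filaments? Sugars generally stabilise folded proteins and their assemblies, and the full-length protein would have given long filaments after the same elution and rinse. Glucose would have to dismantle only the truncated version, which is unlikely and would still mean that the missing region supports the filament. The gel checks that intact protein is present in matched amounts, and the empty vector excludes host material or cellulose fibres as the source of the filaments. With three cultures agreeing under blind scoring, I could conclude that FilP needs its C-terminal region to form long filaments under these in vitro conditions.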